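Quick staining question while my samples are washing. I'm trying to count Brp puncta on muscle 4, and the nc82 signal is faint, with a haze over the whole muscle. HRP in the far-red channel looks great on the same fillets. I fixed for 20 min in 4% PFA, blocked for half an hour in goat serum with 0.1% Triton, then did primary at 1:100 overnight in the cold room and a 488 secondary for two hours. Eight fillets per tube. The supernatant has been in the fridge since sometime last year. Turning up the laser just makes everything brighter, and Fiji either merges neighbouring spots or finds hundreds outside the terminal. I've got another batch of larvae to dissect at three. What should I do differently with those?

Change the fixation first. nc82 is sensitive to overfixation, and 20 minutes in PFA can leave it faint and hazy while HRP still looks excellent. The old supernatant is my second suspect, followed by muscle autofluorescence at 488.

For the three o'clock batch, I'd do this:

1. Fix in Bouin's for 5 minutes at room temperature, then wash until the yellow has gone. If you have none, or need to preserve GFP, use fresh 4% PFA for 5 to 10 minutes. Ice-cold methanol for 5 minutes also works for Brp, though it spoils phalloidin staining.

2. Wash in PBS with 0.3% Triton and block for an hour in the same buffer with 5% goat serum.

3. Use a fresh nc82 aliquot, or borrow one that's working, at 1:50 overnight at 4 degrees. Put four or five fillets in about 300 µl and rock them so they don't stick together.

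4. Wash four times for 15 minutes after each antibody. Use a cross-adsorbed anti-mouse 568 or Cy3 at 1:500 if that channel is free, since muscle autofluorescence is lower there. Spin it first to remove aggregates that Fiji would count.

If you can spare the larvae, try both fixes with old and fresh antibody, two fillets each, plus one without primary. That separates fixation from antibody age, and haze without primary points to the secondary or autofluorescence. If everything is still faint, try nc82 at 1:20 with a different secondary. The samples washing now may improve with longer washes, but that won't recover a masked epitope.

Image with a 63x oil objective, pixels around 70 to 100 nm and z steps of 0.2 to 0.3 µm, using line averaging and avoiding saturation. In Fiji, subtract background, blur by about one pixel and run Find Maxima inside a slightly dilated HRP mask. The mask removes spots outside the terminal, and maxima separate neighbours better than thresholding. Set the prominence against a few hand-counted boutons, then keep it fixed across genotypes.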